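Living systems often respond less as exposure accumulates, probably because they adjust, even while some effects persist. In zebrafish larvae kept for days in the kinase inhibitor flavopiridol, phosphorylation of the kinase's target can recover despite fresh drug daily, possibly through feedback. Heart defects remain, so a visibly affected larva is no proof of continuing inhibition.

**Worked case**

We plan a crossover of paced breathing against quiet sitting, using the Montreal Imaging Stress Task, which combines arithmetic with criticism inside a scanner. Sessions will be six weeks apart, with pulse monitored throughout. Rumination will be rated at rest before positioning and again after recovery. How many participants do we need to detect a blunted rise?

Any standard calculation assumes that the second challenge works like the first. Rumination could escape as phosphorylation does, while a racing pulse, like the heart defects, gives false reassurance. The study would then be underpowered.

With a repeated Trier Social Stress Test, a staged interview, reliable increases over an early baseline can shrink from roughly 40% of high ruminators to 2%. Scores can also sink before the stressor, hiding a rise. For the scanner task, both are suspicions.

Pilot both sessions before fixing the sample size. Add a rating immediately before the arithmetic, and assess each session against this and the resting score before calling the response absent or reversed. Include zero and negative second-session changes in power simulations. If neither baseline reveals a second rise, budget for parallel groups stressed once.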